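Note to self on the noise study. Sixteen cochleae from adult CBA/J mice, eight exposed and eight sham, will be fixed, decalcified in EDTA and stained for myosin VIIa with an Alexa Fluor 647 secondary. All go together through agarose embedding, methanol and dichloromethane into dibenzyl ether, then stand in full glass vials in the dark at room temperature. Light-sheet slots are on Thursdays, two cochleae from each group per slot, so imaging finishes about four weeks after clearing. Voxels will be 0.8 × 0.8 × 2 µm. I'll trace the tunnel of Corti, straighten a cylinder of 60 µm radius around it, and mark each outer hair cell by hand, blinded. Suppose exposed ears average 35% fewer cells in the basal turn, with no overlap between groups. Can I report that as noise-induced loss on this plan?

What I will count is a myosin VIIa positive body inside my cylinder, so a living cell could go missing by being dim, unresolved or outside that volume. Fading during storage is my first thought, but Alexa Fluor 647 generally keeps well for weeks in dibenzyl ether in full, dark vials. Each slot also holds two ears from each group, so any decline would fall on both alike. Poor antibody penetration or residual bone could obscure the base, but with shared processing I see no reason for either to pick out all eight exposed ears.

Could noise itself remove the label while sparing the cell? Myosin VIIa fills the hair cell cytoplasm and normally persists in damaged survivors, so counting by eye should tolerate some dimming. If anything, labelled remnants would make me underestimate loss. Resolution looks adequate too. Taking a typical outer hair cell width of about 6 µm, I get roughly three samples across it even along the coarsest axis, and the regular three rows make gaps conspicuous.

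The cylinder deserves more thought, because noise can collapse the tunnel and shift my trace in exposed ears only. However, mouse outer hair cells typically lie within a few tens of micrometres of the tunnel, the basal organ of Corti is especially compact, and solvent clearing shrinks it further. A 60 µm radius should leave room for that error, and I would see rows running off the edge while marking them. Finally, CBA/J mice keep their hair cells well into adulthood, and the shams account for background loss and handling damage.

None of these plausibly produces a 35% deficit with complete separation under blinded counting. I am confident in the plan as it stands, and I would report that result as noise-induced outer hair cell loss in the basal turn.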